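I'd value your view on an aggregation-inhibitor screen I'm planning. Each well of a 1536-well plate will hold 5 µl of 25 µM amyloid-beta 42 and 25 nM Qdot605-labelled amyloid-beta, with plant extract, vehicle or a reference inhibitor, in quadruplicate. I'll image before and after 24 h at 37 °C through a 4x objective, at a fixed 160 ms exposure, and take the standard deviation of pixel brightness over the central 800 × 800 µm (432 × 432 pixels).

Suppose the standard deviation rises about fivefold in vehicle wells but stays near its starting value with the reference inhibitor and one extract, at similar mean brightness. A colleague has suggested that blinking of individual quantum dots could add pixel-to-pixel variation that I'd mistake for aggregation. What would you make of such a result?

Blinking matters when a pixel holds only a few dots, so let me estimate how many yours hold. Each pixel covers about 1.85 µm on a side, or 3.4 µm². At 25 nM there are roughly 15 labelled particles per cubic micrometre, which gives about 50 per pixel for every micrometre of depth. A 4x objective has a focal depth of tens of micrometres, so each pixel sees something like a thousand or more, plus many out of focus.

The dots blink independently, so their summed brightness should fluctuate by a few percent at most, and a 160 ms exposure averages away the faster flicker. Whatever remains is already in your starting images and in every well. It has no plausible way to grow fivefold in vehicle alone, whereas labelled peptide gathering into bright clumps with darker spaces between them would do just that.

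The similar mean brightness is useful too. An extract that quenched the dots or absorbed their light could flatten the standard deviation, but it would also dim the well. And the reference inhibitor shows that the assay responds as it should.

I'd conclude that amyloid-beta aggregated in the vehicle wells and that the extract inhibited the formation of visible aggregates. Count it as a hit and take it into a dilution series for an EC50.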